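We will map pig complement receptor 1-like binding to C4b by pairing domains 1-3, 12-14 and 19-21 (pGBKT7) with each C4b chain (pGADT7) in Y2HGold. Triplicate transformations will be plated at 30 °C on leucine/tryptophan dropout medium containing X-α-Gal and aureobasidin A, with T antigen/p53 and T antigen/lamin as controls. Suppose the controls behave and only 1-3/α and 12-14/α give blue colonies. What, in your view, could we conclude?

I picture a yeast cell landing on this plate. It needs both plasmids to grow, and it must switch on Gal4-driven resistance before aureobasidin stops it, then secrete α-galactosidase to turn blue. Could one fusion do that alone? If bait 1-3 or 12-14 could, cells carrying it with the β or γ chain would also grow blue. If the α prey could, so would cells carrying 19-21/α. Those pairings are negative, so self-activation is an unlikely explanation.

Next I follow the proteins. They normally fold in the secretory pathway, but here they are made in a reducing cytosol and sent to the nucleus, without their usual glycans and with poor disulfide formation. Each C4b chain also lacks its neighbours. A real binding site could misfold, or a weak interaction could fail to protect a freshly transformed cell in time. That limits what I can read into the negatives, although indiscriminate stickiness fits poorly with such selective positives.

I would conclude that domains 1-3 and 12-14 each interact with the C4b α chain in yeast, making them the likely binding regions. I wouldn't exclude binding by 19-21 or contributions from β and γ, and I would confirm the two hits using secreted receptor fragments and intact C4b.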